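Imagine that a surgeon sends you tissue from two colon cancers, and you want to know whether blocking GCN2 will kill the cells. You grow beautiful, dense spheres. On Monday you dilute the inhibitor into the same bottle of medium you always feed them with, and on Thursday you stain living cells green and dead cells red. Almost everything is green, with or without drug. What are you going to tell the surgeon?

Before you say "resistant", read the label on that bottle. Does it list Y-27632? You added that to keep dissociated cells alive, and it can also keep alive the core cells your drug would have killed. If it's there, you don't yet know their sensitivity.

So grow fresh spheres for three days and wash them. Put Y-27632 back into half, and split each half between drug and vehicle. Check that going without it doesn't harm, shrink or loosen them. Three days later, measure red fluorescence in the centre and edge separately: integrated density minus area times mean background. If drug exceeds its vehicle only where the supplement is missing, you have uncovered masking. Do run both halves, because the evidence is modest and experience varies from lab to lab.

Must you starve them? No, the centre is already hungry. And if they still survive? Check TP53, which this death seems to require, and confirm that your drug blocks starvation-induced ATF4. Taking away glutamine is only exploration, because inhibition might then kill cells or rescue them.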